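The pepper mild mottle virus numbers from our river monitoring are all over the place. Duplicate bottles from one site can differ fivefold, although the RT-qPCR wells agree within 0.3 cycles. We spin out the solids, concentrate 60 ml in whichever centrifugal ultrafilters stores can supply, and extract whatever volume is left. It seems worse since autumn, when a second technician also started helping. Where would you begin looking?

I'd begin with the ultrafilters and how the concentrate is recovered. Fivefold is about 2.3 cycles, so your tight wells put the scatter upstream of the plate. These are the suspects, likeliest first.

1. Recovery differs between devices. Membrane material, cutoff and area all affect how much virus sticks. Buy one type, such as a 30 kDa regenerated cellulose unit, and fix the g-force and number of refills.

2. The technicians finish differently. Spinning nearly dry or skipping a rinse leaves virus on the membrane, while a large concentrate can overload the extraction. Stop at an agreed volume, rinse the membrane the same way, make up to perhaps 500 µl, and extract a fixed portion within your kit's limit. Include that fraction in the calculation.

3. Variable amounts of virus leave with the solids, which could worsen with autumn runoff. Mix bottles before subsampling, standardise the spin (say 4,000 g for 20 minutes), and pipette off the supernatant. Extract a few pellets to see what you're discarding.

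4. Humic inhibitors concentrate with the virus and affect replicate wells equally. A tenfold RNA dilution should come up about 3.3 cycles later. If the gap is clearly smaller, dilute routinely or add an inhibitor removal step.

Run that dilution on stored discordant extracts first, and sort old results by device, technician and turbidity. Then split one well-mixed sample between both technicians and two filter types, in triplicate. Those twelve preparations should expose any large operator or device effect. If they all agree, look at collection, and fill future duplicates from one mixed container.

From now on, spike each bottle with a process control such as MS2 to flag poor recoveries, and weigh concentrates in tared tubes for an easy volume record. If you can't secure one filter type, or muddy samples remain erratic, try electronegative membrane capture with 25 mM magnesium chloride and direct extraction, overlapping the methods before switching.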